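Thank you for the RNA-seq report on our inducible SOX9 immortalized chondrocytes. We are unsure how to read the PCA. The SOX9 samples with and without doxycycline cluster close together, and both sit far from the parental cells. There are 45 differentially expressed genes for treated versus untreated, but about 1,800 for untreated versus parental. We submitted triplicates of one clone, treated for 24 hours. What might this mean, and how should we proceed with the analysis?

Most likely, clonal differences dominate the PCA and doxycycline added little. SOX9 expression without doxycycline could give the same pattern, so first compare transgene reads, SOX9 protein and targets (COL2A1, ACAN, COL9A1) across all three groups.

- If SOX9 starts low and induces well, the gap is probably clonal. Try 48 to 72 hours for a stronger response.
- If SOX9 and its targets are already high, check whether the line was immortalized with a Tet-Off system. Its activator, tTA, would drive your vector without doxycycline, so you would need a cumate switch or tTA-free host. Otherwise, suspect leak. Try tetracycline-free serum, then a tighter clone.
- If SOX9 stays low, titrate fresh doxycycline or change clones.

Keep treated versus untreated as your main comparison if SOX9 induces, adding ranked gene set enrichment, and avoid attributing the 1,800 genes to SOX9 without matched vector controls. Your triplicates describe only one clone, so confirm key findings in two more clones or a pool, alongside doxycycline-treated parental cells.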